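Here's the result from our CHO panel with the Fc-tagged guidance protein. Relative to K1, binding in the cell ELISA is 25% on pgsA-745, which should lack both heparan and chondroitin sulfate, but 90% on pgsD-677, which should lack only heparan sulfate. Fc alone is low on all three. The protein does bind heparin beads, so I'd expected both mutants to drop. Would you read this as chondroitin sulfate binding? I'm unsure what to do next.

Possibly, but I'd suspect it binds both. pgsD-677 makes extra chondroitin sulfate, which could mask the loss of heparan sulfate, and heparin is charged enough to capture proteins that prefer either.

However, heparan sulfate-positive cells can overtake even low-passage mutant stocks, which an ELISA would hide. First stain your current cultures with 10E4 by flow cytometry. If pgsD-677 contains positives, subclone and repeat with a negative clone.

If it's uniformly negative, treat K1 and pgsD-677 with chondroitinase ABC (0.1 U/mL), heparinases I and III (10 mIU/mL each), or both, for an hour at 37 °C. Then bind on ice at a subsaturating concentration, since saturation hides differences.

- If chondroitinase alone reduces both lines to pgsA-745 levels, chondroitin sulfate dominates.
- If it reduces pgsD-677 but K1 needs both treatments, either chain supports binding.
- If nothing changes, verify digestion, then suspect a clonal difference in pgsA-745, testable by XYLT2 rescue.

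Normalise to cell number after washing.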